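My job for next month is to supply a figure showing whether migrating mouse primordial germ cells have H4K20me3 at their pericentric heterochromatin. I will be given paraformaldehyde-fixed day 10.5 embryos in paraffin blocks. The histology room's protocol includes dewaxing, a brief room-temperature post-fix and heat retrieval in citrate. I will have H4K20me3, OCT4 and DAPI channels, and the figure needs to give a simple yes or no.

The detail that matters is the age of these embryos. At day 10.5, H4K20me3 can be seen in germ cells without extended fixation, so the histology room's protocol should do the job.

I would plan differently for embryos a day older. At day 11.5, routine sections make pericentric H4K20me3 and H3K9me3 seem to disappear from germ cells, although both remain at lower levels and somatic cells look normal. There I would compare the brief post-fix with 30 minutes at 37 °C and check nuclear spreads before claiming a loss. My blocks come from before that problem arises, and I have not been asked to compare stages.

Is paraffin acceptable? It is reportedly unreliable for H3K9me3, but it works for H4K20me3 with citrate retrieval, which the protocol already includes.

That leaves me with an ordinary staining run.

1. I will section several embryos through the hindgut mesentery and the developing genital ridges, where the germ cells should be.
2. I will dewax and rehydrate the slides, apply the usual brief post-fix and carry out heat retrieval in citrate.
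3. I will block, incubate with the H4K20me3 and OCT4 antibodies, and add secondary antibodies and DAPI. One slide will receive no primary antibodies so that I can judge background.
4. I will select germ cells using OCT4 before looking at the histone channel, so that I do not pick only the brightest examples.
5. I will image them at consistent settings and check for H4K20me3 over their DAPI-dense regions.
6. I will assemble separate channels and a merge from representative nuclei.

I see no reason to request fresh embryos for spreads or to add a second fixation condition. I will use the existing blocks and protocol, and answer yes if the germ cell foci stain above background.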